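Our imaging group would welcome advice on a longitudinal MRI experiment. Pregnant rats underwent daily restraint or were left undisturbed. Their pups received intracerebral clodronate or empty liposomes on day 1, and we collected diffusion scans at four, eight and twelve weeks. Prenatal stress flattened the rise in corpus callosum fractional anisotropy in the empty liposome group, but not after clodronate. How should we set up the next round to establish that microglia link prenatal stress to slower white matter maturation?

Add saline-injected and uninjected offspring from both stressed and undisturbed dams, and run them alongside both liposome treatments. Give all eight groups the same scanning schedule. Saline versus uninjected will reveal what the surgery does, and empty liposomes versus saline will reveal what the carrier adds.

Repeating the present design cannot settle your question. Newborn microglia take up empty liposomes and may change in response, so prenatal stress might slow maturation only when followed by that exposure or by surgery. Removing microglia would prevent this too. Extra scans cannot help, because every scan follows the injection.

Reserve some saline and empty liposome pups for histology roughly 24 hours after dosing. Record the percentage of unbranched microglia as well as mean branching, which can overlook a change. Movement in either direction matters.

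Next, fit anisotropy against age, accounting for rat and litter. Within each treatment and sex, take the mean slope of stressed offspring minus that of undisturbed offspring. Compare these effects as interaction contrasts with confidence intervals. Comparable flattening in all three controls, relieved by clodronate, supports microglial involvement in prenatal stress itself. Flattening restricted to empty liposomes suggests an interaction with the carrier. Flattening that also appears with saline, but spares uninjected offspring, implicates surgery or anesthesia.

Should you try another dosing age, repeat the histology, use the same anesthetic if possible, and verify the stress effect across vehicle cohorts. Count microglia at intervals to define the depletion window, and inspect the unstressed clodronate curves, since depletion may itself disturb development.

A combined effect has not been demonstrated, and it would be less likely if you had already established this flattening in uninjected rats of the same sex and ages. Until the new scans arrive, report that depletion prevented a stress effect seen after empty liposomes, which may depend on the carrier or its administration.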